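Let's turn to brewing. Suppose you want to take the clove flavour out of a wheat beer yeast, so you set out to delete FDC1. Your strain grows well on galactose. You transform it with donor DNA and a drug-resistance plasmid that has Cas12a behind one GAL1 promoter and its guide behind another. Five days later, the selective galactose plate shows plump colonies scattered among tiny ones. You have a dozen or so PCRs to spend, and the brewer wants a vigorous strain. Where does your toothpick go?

Notice that I said GAL1 twice. Two copies on one plasmid can recombine, and the colonies that result tend to be big and poorly edited. We think they keep their drug resistance while dropping some of the cutting equipment. Their neighbours are busy making Cas12a and mending chromosomes, so they fall behind. Choose for vigour on this plate, and you will probably get your cloves back.

So your toothpick goes into about ten tiny colonies, each with plenty of room around it. Write down the sizes, run PCR from outside the donor arms, and sequence those showing only the deletion band. Test several plump colonies as well. This rule rests on a narrow range of vectors, and you should see for yourself whether it holds in a brewing strain.

And the brewer? Judge vigour once the plasmid is gone, beside the parent. A clone that still lags may be a petite or have a harmful change.

Had I said GAL1 only once, uneven colonies would give you no reason to prefer the tiny ones.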